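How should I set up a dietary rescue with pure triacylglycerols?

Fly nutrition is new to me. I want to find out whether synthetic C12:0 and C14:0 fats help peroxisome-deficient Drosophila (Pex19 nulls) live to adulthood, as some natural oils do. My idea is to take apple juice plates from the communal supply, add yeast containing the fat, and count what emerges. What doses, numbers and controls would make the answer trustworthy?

Best answer: The biggest improvement is to pour your own plates. Communal ones routinely contain nipagin, which may appear in the recipe as Tegosept or methylparaben. With it in the agar, these synthetic fats fail to improve survival of Pex19 nulls. Without it, they rescue. The reason is unsettled, but leaving it out works.

You would not spot the trouble from a natural oil control. Even on standard plates, you can expect 5% coconut oil to lift survival from roughly a fifth to roughly half, so the assay would look sound while giving you the wrong answer about your compounds.

Here is the procedure.

1. Make fresh plates containing 2% agar, 2.5% sucrose and 25% apple juice, with no nipagin. Use them for every group.
2. Stir 42 g of yeast with 10 ml of tap water to make fresh paste.
3. Divide it into four portions. Leave one plain, and add C12:0 fat, C14:0 fat or coconut oil to the others. Start at 5%, since that dose works for the oil.
4. For each diet, set up five plates with 25 first-instar mutant larvae apiece. The plain portion tells you how mutants fare on this agar alone. Don't expect them to improve just because the antifungal is gone.
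5. Set up healthy larvae on all four diets in the same way, so you can see whether a preparation does harm.
6. Note any microbial growth as the larvae develop.
7. Count adults and work out the surviving fraction for each plate. Compare each supplement with plain paste within its genotype, remembering that you have five replicates per condition, not 125.

When you write it up, say exactly what the agar contained. Don't spend time on emulsifiers or another supplier, or give up on either fat, until you have fed it on nipagin-free plates.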